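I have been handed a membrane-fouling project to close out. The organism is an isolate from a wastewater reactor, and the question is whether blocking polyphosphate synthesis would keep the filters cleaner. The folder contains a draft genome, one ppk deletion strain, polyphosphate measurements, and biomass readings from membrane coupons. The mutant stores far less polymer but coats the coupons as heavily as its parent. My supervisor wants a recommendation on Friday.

Readings like these can come about when the deleted enzyme fills the cell's store while a second copy, adding little to it, drives surface growth. That is how PPK1B and PPK1A divide the work in Acinetobacter baumannii. Of course, polyphosphate could also be irrelevant here. One deletion cannot tell me which.

My first job is a protein similarity search for every PPK1 and PPK2, allowing for gaps in the draft assembly. If there is truly one enzyme, I can recommend stopping.

If there are more, I need a mutant of each, matched for passage and phase variant, with polymer and coupon biomass measured separately. I must keep strains whose polymer looks normal, since one could be the strain that stops fouling. If all still foul, I will combine deletions. I will complement any defect, then see whether an inhibitor verified against the isoforms mimics it without adding to it.

Duplicate PPK1s seem uncommon and other groups' findings are mixed, so I have to check this isolate directly. Until every copy is covered, my recommendation will say "unresolved."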